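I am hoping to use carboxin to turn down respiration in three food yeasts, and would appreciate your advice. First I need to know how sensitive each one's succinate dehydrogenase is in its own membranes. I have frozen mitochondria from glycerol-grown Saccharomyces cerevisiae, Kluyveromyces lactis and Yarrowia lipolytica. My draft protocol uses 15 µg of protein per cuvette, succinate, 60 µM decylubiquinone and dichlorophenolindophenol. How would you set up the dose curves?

A quick run of that draft would probably understate carboxin's potency and might put the yeasts in the wrong order. Decylubiquinone competes for the site that carboxin blocks, and it need not compete equally in each species.

Let the membranes supply the quinone, and measure succinate:cytochrome c reductase. Choose sample volumes that give similar uninhibited succinate dehydrogenase activity, because IC50 shifts with the activity present. Use 20 mM phosphate at pH 7.4, 0.1 mM EDTA and 1 mM cyanide, without antimycin. Preincubate with 10 mM succinate, then with a wide carboxin series at constant DMSO. Add 50 µM oxidized cytochrome c and read at 550 nm. Subtract the rate left in 20 mM malonate, and fit the concentration that halves the vehicle rate.

Next, repeat each curve with 20 mM glycerol-3-phosphate as the substrate. This route shares the native quinone and complex III but skips succinate dehydrogenase. An IC50 over tenfold higher supports your intended target, whereas a similar one means complex III may contribute.

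I cannot say how large the draft's bias would be. To find out, add 80 µM decylubiquinone to half-inhibited and vehicle cuvettes and see how far percent inhibition drops.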